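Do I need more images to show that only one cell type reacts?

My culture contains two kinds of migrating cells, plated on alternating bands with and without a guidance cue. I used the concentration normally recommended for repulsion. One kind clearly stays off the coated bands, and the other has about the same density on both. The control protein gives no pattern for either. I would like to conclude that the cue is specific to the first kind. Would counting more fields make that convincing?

An even spread occurs when cells cannot sense a cue, but also when they sense too little of it to stop. Repulsion can need less protein than trapping, so your first population cannot vouch for the dose on behalf of the second. Extra fields will not separate these explanations.

Instead, compare your present concentration with one at least five times higher, giving each a control matched in molarity and clustering antibody. With EphB1-Fc, for instance, that means 10 µg/mL plus 30 µg/mL antibody against 50 plus 80.

For each kind of cell, divide soma counts by band area and work out D_on/(D_on + D_off). Look for the second population climbing above 0.5 while controls hold near that value. If it does, use time-lapse imaging to see whether the cells really halt. If it does not, check a downstream signal on and off the bands, and raise the dose again if it differs.

Support for the fivefold figure is slim, so titrate your own cue and state the tested range with any negative claim.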